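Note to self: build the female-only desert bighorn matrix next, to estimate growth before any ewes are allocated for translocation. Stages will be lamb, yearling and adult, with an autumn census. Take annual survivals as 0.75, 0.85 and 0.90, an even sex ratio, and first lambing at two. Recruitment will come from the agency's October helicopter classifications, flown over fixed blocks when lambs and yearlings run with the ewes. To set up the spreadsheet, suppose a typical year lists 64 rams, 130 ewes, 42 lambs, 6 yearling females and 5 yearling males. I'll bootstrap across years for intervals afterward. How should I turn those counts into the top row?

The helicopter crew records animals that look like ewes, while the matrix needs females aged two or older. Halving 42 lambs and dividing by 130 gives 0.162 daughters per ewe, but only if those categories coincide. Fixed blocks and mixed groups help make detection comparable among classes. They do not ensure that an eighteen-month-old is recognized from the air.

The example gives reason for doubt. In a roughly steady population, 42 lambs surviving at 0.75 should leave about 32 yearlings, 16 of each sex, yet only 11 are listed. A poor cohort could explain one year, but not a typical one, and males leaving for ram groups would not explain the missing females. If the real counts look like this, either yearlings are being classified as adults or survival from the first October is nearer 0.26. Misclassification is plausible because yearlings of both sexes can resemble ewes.

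Which count would be unaffected by that mistake? A yearling of either sex entered as a ewe stays within the total of ewes plus all yearlings, here 141. That gives 42/141, or 0.298 lambs per animal in the pool, of which 0.149 are female.

The matrix must then apply this ratio to the same pool. It contains no males, but with an even sex ratio each yearling female can stand for two yearlings. Next October's yearlings are today's lambs, so the lamb entry is 2 × 0.149 × 0.75. This is bookkeeping and does not mean that they breed. The other entries are 0.149 × 0.85 and 0.149 × 0.90. As a check, about 109 adults plus twice 16 yearling females, multiplied by 0.149, returns the 21 female lambs.

Use a top row of 0.223, 0.127 and 0.134, recalculating the pooled ratio for each year in the bootstrap. Since misclassification is likely but unproven, classify some groups closely from the ground before allocating ewes, to confirm that the missing yearlings are alive.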